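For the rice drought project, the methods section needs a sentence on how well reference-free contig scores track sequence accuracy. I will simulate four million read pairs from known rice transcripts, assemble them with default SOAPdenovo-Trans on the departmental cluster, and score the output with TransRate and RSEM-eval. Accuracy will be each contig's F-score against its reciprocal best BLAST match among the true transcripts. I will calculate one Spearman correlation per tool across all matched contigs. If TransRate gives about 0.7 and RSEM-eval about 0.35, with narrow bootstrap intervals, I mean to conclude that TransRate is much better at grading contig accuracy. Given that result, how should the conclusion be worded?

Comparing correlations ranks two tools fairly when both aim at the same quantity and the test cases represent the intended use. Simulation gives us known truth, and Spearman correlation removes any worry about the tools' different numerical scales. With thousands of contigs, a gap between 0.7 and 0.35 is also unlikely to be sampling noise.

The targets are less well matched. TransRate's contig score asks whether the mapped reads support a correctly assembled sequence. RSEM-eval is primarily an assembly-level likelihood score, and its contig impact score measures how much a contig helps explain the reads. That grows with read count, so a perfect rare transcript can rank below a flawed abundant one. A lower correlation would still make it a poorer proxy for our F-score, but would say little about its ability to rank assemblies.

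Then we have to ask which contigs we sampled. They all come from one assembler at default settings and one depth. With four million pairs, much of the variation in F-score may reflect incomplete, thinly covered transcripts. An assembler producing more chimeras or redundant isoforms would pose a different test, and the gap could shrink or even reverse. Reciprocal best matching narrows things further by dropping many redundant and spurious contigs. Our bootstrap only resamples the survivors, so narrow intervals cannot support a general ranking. None of this establishes that the gap reflects grading even within our own assembly. Dropping many redundant contigs can still leave some, so what score do they receive? If a longer contig takes their reads, they look unsupported and sink to the bottom, however correct their sequence. Our F-score has no penalty for redundancy, so we would count a defensible rejection as a grading error. Enough such contigs could move a rank correlation considerably, and by different amounts for the two tools.

Logic gives us the possibility but neither its direction nor its size. Only experimental evidence, and a limited amount of it, tells us that RSEM-eval can draw level or edge ahead once those contigs are excluded. One extra calculation on the same data tests it.

We should report our pooled correlations alongside those obtained after excluding every contig that either tool scores at the bottom, with the contig counts. Because the lead risks vanishing, we call TransRate better in this simulation only if it leads both times, and otherwise state that the ordering is sensitive to bottom-scored contigs.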